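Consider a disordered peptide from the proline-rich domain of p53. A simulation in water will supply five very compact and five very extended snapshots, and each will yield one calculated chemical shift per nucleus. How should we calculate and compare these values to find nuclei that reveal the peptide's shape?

Each shift equals its state's mean plus a snapshot deviation, so discrimination depends on S = |mean₁ − mean₂|/√[(s₁² + s₂²)/2], where s is each state's standard deviation. Improving both means by the same amount leaves S unchanged. Explicit waters improve absolute amide proton shifts yet remove most of S, probably by enlarging the denominator.

Therefore, test all nuclei for S > 3.29, first with empirical predictors, which score higher, then with continuum-only DFT if necessary. Outcomes vary between laboratories, so compare preselected residues with and without waters, and exclude the waters if S consistently declines.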